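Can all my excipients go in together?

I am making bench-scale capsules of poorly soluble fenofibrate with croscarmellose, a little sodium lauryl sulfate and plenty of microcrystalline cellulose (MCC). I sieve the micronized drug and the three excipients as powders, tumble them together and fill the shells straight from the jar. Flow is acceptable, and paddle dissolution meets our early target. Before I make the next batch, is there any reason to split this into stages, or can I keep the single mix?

Best answer: Keep the single mix.

The timing of MCC becomes a concern when a drug is dissolved in solvent and that solution dries in contact with the cellulose. Release can then end up slower or faster than from a dry blend, however promising the solubility and crystallinity look. In that process, a sensible start is to load the croscarmellose alone and add MCC after drying. Labs get mixed results, so anyone doing it should check against both a dry blend and the same composition dried with MCC.

Your drug goes in as a powder and stays one all the way to the capsule. No solution ever dries on the MCC, so there is no drying step to keep it out of. Carry on in the ordinary way:

1. Weigh and sieve the ingredients, taking care to break up lumps of micronized drug.
2. Load them into the jar. If the drug is a small fraction of the total, dilute it with successive, roughly equal portions of excipient as you load.
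3. Tumble with the same time, speed and fill level as before.
4. Assay samples from several positions to confirm that the blend is uniform.
5. Measure bulk and tapped density. Carr's index is 100 × (tapped density − bulk density) / tapped density, and about 20% or less is a reasonable target.
6. Fill the capsules, then check their weights and drug content.
7. Run your usual dissolution test in replicate, including the early time point, and compare the profile with your target and the previous batch.

If those checks pass, accept the batch. You can take your dissolution result at face value, and you have no need for extra batches that vary when the MCC goes in.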